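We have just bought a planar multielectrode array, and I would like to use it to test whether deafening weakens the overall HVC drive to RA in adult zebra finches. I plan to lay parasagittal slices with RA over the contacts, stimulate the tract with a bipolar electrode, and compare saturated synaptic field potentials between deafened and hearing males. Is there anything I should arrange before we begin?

Make a wedge of about 26° and glue each hemisphere's cut face to it, dorsal side downhill, before slicing. Your field potentials need continuous axons just as patch recordings do. Those axons can stray from the parasagittal plane even though both nuclei sit similarly far from the midline, so flat cutting can understate the drive.

The angle is not firmly established. In spare birds, compare wedge-cut and flat-cut halves by their maximal synaptic responses, ideally confirming with whole-cell currents. Then use the better plane for both groups.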